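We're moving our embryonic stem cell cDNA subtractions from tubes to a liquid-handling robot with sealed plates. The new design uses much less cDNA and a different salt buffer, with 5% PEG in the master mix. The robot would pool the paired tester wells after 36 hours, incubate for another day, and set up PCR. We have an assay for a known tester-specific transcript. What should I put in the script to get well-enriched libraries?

Script a PEG addition at pooling, and test it. In the established stem cell setup, constant 5% gives no amplifiable library after first steps exceeding about 18 hours, whereas 15% for the second step permits 45 hours and improves enrichment. Your inputs and buffer may shift that limit, so split each pilot pool without denaturing. Add a quarter volume of 55% PEG to one half and an equal volume at 5% to the other. Process both identically, compare yield and marker enrichment, and program the better condition for your full plates.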